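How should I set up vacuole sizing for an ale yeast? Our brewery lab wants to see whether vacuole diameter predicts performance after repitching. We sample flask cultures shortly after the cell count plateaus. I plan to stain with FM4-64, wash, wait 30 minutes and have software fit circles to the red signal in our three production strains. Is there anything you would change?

Your counts have plateaued, so the cells are probably entering stationary phase, when FM4-64 reaches the vacuole much more slowly. Thirty minutes suits log phase, but here your software could end up measuring endosomes or cell outlines. Start with a chase of about 3 hours in the culture's own cell-free spent medium. That figure rests on limited evidence from laboratory yeast at 30 °C, and some hydrolase mutants take longer, so time each ale strain separately. Sample hourly and use the earliest time when red rims reliably match vacuoles in transmitted light.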